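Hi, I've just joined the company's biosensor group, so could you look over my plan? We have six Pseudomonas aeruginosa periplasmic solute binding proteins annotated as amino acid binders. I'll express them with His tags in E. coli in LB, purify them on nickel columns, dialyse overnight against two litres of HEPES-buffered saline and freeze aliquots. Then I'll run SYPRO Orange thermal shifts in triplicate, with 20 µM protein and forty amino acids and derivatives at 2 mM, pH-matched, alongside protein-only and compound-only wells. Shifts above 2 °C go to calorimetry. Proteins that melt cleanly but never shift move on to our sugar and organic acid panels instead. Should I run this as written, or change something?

The screen records how much an added compound raises the melting temperature, and you intend to read that as what each protein binds. Most routine objections are already covered. Matching pH removes the obvious artefact of millimolar amino acids, compound-only wells catch dye interference, and triplicates should resolve 2 °C. A His tag is unlikely to block the cleft, and calorimetry will test the positives independently.

The weak link is the assumption that the purified protein is empty. These proteins close tightly around their ligands, and E. coli grown in LB supplies plenty of amino acids. Bound ligand can survive a nickel column and one overnight dialysis, because concentrated protein recaptures it before it escapes. An occupied protein melts perfectly cleanly, and your protein-only control would carry the same passenger.

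That would not necessarily erase every hit. At 2 mM you have a hundredfold excess over protein, so more of the retained ligand, or a comparably strong competitor, should often raise the melting temperature further. But weaker ligands must displace the occupant and may fall below your cutoff. If the occupant is absent from your panel, the protein could look entirely unresponsive and be sent off to sugars for the wrong reason. Even the successful hits would reach calorimetry with blocked sites, distorting the stoichiometry and apparent affinity on which a biosensor design depends.

Longer dialysis is unreliable for the tightest binders. Unfolding releases the ligand regardless of affinity, and this family generally refolds well, so the extra step is proportionate.

Change the purification: wash the column-bound proteins thoroughly with 6 M guanidinium chloride, refold gradually, then elute and dialyse. Confirm that each is monomeric and melts cooperatively before screening or reassigning it. Retained ligand is an unproven risk for these six, but I think it likely enough to affect at least one that I would remove it first.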